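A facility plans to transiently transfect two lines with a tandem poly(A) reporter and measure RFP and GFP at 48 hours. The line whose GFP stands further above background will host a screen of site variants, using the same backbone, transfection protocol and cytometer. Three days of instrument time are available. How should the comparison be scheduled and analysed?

**Model answer:** Comparing hosts through a surrogate can mislead when the result is extended to their native genes. In particular, unintegrated poly(A) reporters can hide differences in endogenous site choice. That may happen here too, but it cannot spoil the decision. The screen will itself be transient, so the plasmid's behaviour is exactly what the facility needs to know.

It should use ordinary transfection, with a fresh, independent experiment for each instrument day. Both lines should run side by side, each with untransfected cells. Divide median GFP in RFP-positive cells by that line's background, compare the three paired results, and choose the line with the consistently larger margin.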